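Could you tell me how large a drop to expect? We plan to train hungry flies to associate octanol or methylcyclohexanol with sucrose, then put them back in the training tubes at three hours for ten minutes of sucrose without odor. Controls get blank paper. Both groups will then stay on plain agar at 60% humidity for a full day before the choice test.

Satiety is the usual objection, but a day on plain agar should leave both groups hungry. Look instead at your assumption that a place suitable for teaching an association is also suitable for weakening it. These are different processes, and they needn't work under the same conditions.

Your training tubes support learning well, but sugar alone in them produces no detectable decline. Expect little or no drop, which you could easily mistake for evidence that reward re-exposure does nothing. The decline occurs in housing vials, although the responsible feature is unidentified. It occurs there even when training also took place in vials, so reusing the training location isn't itself the trouble.

Line 25 ml housing-type vials, containing 3 ml of 1% agar, with dried sucrose paper, and give your ten minutes there, with blank-lined vials for controls. Keep them free of added odor, since a novel scent prevents the effect. With that change, expect lower learned approach than in controls, and sometimes none at all.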